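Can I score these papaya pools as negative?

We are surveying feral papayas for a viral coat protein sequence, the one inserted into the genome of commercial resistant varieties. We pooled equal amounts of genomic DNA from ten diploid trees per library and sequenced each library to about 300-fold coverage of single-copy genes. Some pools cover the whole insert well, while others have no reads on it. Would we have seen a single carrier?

Yes. One tree with a single copy supplies one of the pool's twenty chromosome sets, so expect about 300/20 = 15-fold coverage across the insert. Getting no reads by chance is vanishingly unlikely. Score those pools as having no carriers.

Dilution arguments like this break down when infection is judged from viral small RNAs, whose yield varies enormously with virus abundance and host silencing. You sequenced genomic DNA for an inherited insert, so each carrier's contribution is set by copy number. There is no need to retest trees from the negative pools individually.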